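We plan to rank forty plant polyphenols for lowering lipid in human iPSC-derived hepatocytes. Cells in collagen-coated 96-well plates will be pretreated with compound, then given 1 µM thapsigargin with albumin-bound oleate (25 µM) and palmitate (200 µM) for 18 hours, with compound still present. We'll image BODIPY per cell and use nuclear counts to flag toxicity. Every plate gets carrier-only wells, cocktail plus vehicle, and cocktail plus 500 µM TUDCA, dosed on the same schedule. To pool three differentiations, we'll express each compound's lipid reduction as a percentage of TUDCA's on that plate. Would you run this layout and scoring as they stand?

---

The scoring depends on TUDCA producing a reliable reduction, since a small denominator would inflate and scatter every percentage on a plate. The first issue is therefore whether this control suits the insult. TUDCA relieves ER stress, so choosing it assumes that the lipid here depends on stress that it can reverse. Yet hepatocytes given 200 µM palmitate plus oleate should store fat without any thapsigargin. The planned controls cannot separate these contributions, since carrier wells lack both fat and stressor. A large induction over carrier could make the assay look excellent while leaving TUDCA little to act on.

Whether any rescue survives cannot be worked out from the design. It has been found experimentally that 500 µM TUDCA gives essentially no lipid reduction in this cocktail at 200 µM palmitate, although it works at 0 to 50 µM. The cells can look healthy throughout, so nuclear counts would give no warning. Every score would then be divided by noise, with some plates inflated and others reversed in sign.

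The layout and scoring should therefore not be run as they stand. Lower palmitate to 50 µM, keeping 25 µM oleate and 1 µM thapsigargin. Because evidence for the exact threshold is thin, first compare 0, 50, 100 and 200 µM palmitate in these cells, each with and without thapsigargin and with and without TUDCA. Commit the forty compounds only at a load where thapsigargin clearly raises lipid above fatty acids alone and TUDCA reliably reduces it.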